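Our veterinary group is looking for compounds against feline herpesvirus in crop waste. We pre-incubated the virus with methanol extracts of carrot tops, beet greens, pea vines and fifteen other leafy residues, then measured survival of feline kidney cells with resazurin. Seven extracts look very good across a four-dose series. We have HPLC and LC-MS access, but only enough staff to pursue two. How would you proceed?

Most people would take the two most protective extracts and examine their largest peaks. However, green material usually yields pheophorbide A, a chlorophyll breakdown product that can inhibit enveloped viruses at tens of nanograms per milliliter, even with dark incubation. A tiny peak could explain a whole hit. Rejecting everything that contains it would discard good leads too, so work out its contribution.

1. Measure its mass fraction in all eighteen extracts by HPLC at 650 nm against an authentic standard.
2. Titrate the pure pigment with your virus, cells and lighting in three independent runs. Use up to twenty concentrations, clustered where the response climbs. Fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection, EC50 is the half-protective concentration and h is the slope.
3. At every dose, calculate c = dose × mass fraction and excess = measured protection − P(c).
4. Compare at the lowest strongly protective, non-toxic dose within a dose-dependent response. Dilute further if the prediction nears 100%, since saturation conceals other actives. Include virus-free wells, because toxicity can depress readings and stimulated metabolism can inflate them.
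5. Keep extracts with over 80% protection and a significant positive excess, allowing for error in both measurement and prediction. Assume about ten percentage points of noise until your controls give an estimate.
6. Take the two largest excesses, breaking ties by lower effective dose.
7. Partition those extracts between ethyl acetate and water. Repeat the comparison then and after fractionation, since the pigment concentrates unevenly. Find LC-MS features enriched in fractions with excess relative to inactive neighbors, and test the pure candidates.

An excess could still reflect tannins, related pigments or synergy, and this approach has not been shown to deliver new antivirals. Experience across laboratories is mixed, so check step 2 first. If the pigment is inactive at your extracts' levels, correcting adds little.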